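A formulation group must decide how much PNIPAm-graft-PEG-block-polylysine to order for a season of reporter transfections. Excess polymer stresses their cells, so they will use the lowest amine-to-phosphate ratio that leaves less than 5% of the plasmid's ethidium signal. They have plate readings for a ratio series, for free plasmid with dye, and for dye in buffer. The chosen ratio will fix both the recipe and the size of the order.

Repeat the series with a DNA-free, identically treated polymer-plus-dye blank at every concentration before choosing a ratio. The reason follows from what each well emits.

Dye alone gives B, and free plasmid gives D, so the full DNA contribution is D − B. Polymer quenches a fraction q of the background, leaving the matched blank at P = (1 − q)B. A polyplex with relative dye accessibility a therefore gives approximately

S = P + a(D − B).

Rearranging yields

a = (S − P)/(D − B).

Subtracting B instead produces a − qB/(D − B). For these copolymers q may be about 0.25, a tentative value to check through q = 1 − P/B. If D were 4B, the shortfall would be about eight percentage points. A well equal to dye alone would then appear perfect while failing the 5% limit, and the group could order too little.

Base the order on the lowest ratio with a below 0.05, after checking the plateau and gel retardation. Allow some margin, because the model ignores quenching of intercalated dye and treats bound and free polymer alike.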